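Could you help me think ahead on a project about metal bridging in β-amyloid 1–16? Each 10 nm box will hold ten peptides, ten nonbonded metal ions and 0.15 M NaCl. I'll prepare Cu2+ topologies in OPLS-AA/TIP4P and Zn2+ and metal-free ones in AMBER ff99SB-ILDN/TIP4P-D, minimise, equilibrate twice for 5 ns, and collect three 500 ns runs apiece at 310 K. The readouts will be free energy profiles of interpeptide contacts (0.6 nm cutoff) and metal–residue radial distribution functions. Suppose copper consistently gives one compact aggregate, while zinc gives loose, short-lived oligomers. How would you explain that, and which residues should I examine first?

The tempting explanation is that copper bridges peptides more effectively, but the protein force field and water change along with your metal. TIP4P-D was designed with stronger water dispersion interactions to counter the excessive compactness of disordered proteins. It favours solvated, expanded chains and weakens their association. OPLS-AA with ordinary TIP4P tends to make such peptides collapse and stick together. Ten peptides in your box amount to about 17 mM, so encounters are constant, and even a fraction of kT per contact, summed over many contacts, can separate one persistent clump from transient oligomers. That is enough to produce your whole result without any difference between the metals. Your metal-free control shares the zinc setup, so it cannot expose this.

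The ions themselves are a second limitation. Simple nonbonded Cu2+ and Zn2+ are similarly sized spheres with the same charge. They lack charge transfer and copper's Jahn–Teller distortion, and tend to favour carboxylates over histidines. Ligand exchange can also be slow relative to 500 ns, so radial distribution peaks may record first encounters more than true preferences. This matters greatly for any ranking of residues.

I would therefore attribute the contrast mainly to the force field and water, and expect metal-free peptides to clump in OPLS-AA/TIP4P too. Before production, put copper, zinc and the control in one protein and water model, with ion parameters from one compatible set, preferably a 12-6-4 or dummy-atom model checked for histidine binding. Metal-free OPLS-AA/TIP4P runs would directly test the artefact.

If a difference survives, examine His6, His13 and His14, then Asp1 and the N-terminus for copper, and Glu11 with His14 for zinc bridges, checking that protonation states allow binding. Watch Glu3 and Asp7 for excess carboxylate binding. Count bridges as single ions with first-shell ligands from two peptides, since neither planned readout establishes that.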